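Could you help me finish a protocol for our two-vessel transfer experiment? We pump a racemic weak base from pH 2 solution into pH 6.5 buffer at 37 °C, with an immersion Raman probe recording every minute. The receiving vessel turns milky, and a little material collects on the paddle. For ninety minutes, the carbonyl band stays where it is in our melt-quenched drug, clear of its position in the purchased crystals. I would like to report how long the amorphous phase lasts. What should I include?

Above all, include a separate test for crystallinity. Your band distinguishes the precipitate from the purchased form, but another polymorph could share the melt's position and grow without disturbing your trace. How often this happens is unknown, so check your own compound.

1. Collect the milky liquid, paddle deposit and any sediment separately, starting at first clouding and continuing through the run. Your probe sees only what passes its tip. Note the pH each time.

2. Examine each sample at once, still wet, rotating it between crossed polarizers. Inspect inside and between the droplets, since a crystallized droplet can remain round. Do not rely on second harmonic generation, because many racemates form centrosymmetric crystals that it misses.

3. Compare complete spectra with the melt and crystal references, including the C–H stretches at 2850–3100 cm⁻¹. Every band should show the melt's position and breadth.

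4. Take birefringent or spectrally different material to powder X-ray diffraction, preferably wet, because drying can change its form. Repeat the transfer, as runs may differ.

For each location, report the period during which the entire spectrum matched the melt and you detected no order.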